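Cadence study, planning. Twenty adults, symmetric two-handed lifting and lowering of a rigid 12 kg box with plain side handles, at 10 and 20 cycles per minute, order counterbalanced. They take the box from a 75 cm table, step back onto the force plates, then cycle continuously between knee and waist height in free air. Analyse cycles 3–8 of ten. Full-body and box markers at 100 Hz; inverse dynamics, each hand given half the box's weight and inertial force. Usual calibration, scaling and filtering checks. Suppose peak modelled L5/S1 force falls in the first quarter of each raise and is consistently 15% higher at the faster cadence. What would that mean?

I should see how much acceleration alone can buy. Knee to waist is about half a metre, and the cycles last six and three seconds. For sinusoidal motion, peak box acceleration is about 0.3 and 1.1 metres per second squared, so doubling cadence raises the effective box load by around 8%. The trunk also has to be accelerated out of flexion, adding a broadly similar proportion. Sharper turnarounds would push this into the low teens. Fifteen percent is thus on the high side but believable, and early in the raise is just where upward acceleration coincides with the longest moment arms.

Could the hand-load assumption manufacture that peak? It would be suspect if the box rested on something at the bottom, because I'd be assigning weight to the hands while a surface still carried it. But the box stays in free air, and the table pickup is over well before cycle 3. The hands really do supply its whole weight and inertial force. With a rigid box and symmetric lifting, small left-right differences largely cancel at L5/S1, and any twist on the handles should be a few newton metres at most, similar at both cadences, against a lumbar moment approaching two hundred.

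Differentiation noise doesn't look capable of it either. The movement fundamentals are 0.17 and 0.33 Hz, far below any ordinary filter cutoff at 100 Hz sampling, and there is no impact to smear. Counterbalancing handles order, while ten cycles last a minute at most, leaving little room for fatigue. People might reach or bend slightly differently when hurried, but the markers capture that, and it belongs to the effect of cadence.

I'd read the result, with good confidence, as meaning what it appears to mean: faster cycling raises peak modelled lumbosacral load by about 15% in this task, mainly through greater acceleration of the box and upper body out of the low position. I'll keep the protocol as planned.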